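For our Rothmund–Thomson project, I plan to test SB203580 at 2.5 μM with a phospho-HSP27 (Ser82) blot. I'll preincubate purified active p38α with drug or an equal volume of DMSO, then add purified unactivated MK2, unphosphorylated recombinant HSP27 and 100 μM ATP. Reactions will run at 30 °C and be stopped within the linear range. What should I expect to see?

Solvent effects on the enzymes are a common worry, but your matched DMSO accounts for those. A subtler matter is that you are inhibiting the top of a chain and measuring the bottom. The last signal can outlast the block if there is some other way of producing or maintaining it.

In Rothmund–Thomson fibroblasts, phospho-HSP27 can indeed persist under this drug, by an unknown mechanism, and one has to confirm inhibition by the disappearance of activated MK2's upper band. But whatever sustains the signal there is supplied by the cell. Your tube contains three purified proteins, the HSP27 starts without phosphate, and the MK2 depends on p38 to switch it on.

Expect a clear Ser82 band with DMSO and a much weaker one with drug. Run the blot as planned, and read that decrease as p38 inhibition.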